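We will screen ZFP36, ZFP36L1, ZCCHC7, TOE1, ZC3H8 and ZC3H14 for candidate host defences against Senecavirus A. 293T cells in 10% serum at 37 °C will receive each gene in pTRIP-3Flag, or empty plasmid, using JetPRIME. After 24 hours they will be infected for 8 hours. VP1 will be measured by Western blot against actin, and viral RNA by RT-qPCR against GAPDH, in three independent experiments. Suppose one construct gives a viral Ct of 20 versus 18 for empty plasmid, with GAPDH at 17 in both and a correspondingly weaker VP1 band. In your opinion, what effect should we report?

GAPDH is at Ct 17 in both samples, which matters because overexpressed RNA-binding proteins could lower viral signal by harming cells. Simple cell loss would reduce host and viral material together, and normalising to GAPDH and actin corrects for that. Toxicity would instead have to cut replication fourfold in the remaining cells, and nothing here suggests such damage. The empty plasmid control also shares the transfection stress.

The ΔΔCt is 2, so, assuming near-perfect amplification efficiency, report about fourfold less viral RNA, a 75% reduction, with correspondingly lower VP1 at eight hours. Give the spread across the three experiments and take this gene forward as a candidate restriction factor.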